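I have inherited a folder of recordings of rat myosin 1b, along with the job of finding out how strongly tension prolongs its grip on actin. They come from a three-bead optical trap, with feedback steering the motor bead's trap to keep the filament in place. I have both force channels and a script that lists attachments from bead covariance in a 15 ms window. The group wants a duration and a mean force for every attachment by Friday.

Under feedback, covariance can spike for a few milliseconds while the motor stays bound and loaded. My script would call that a release, shortening the lifetime and taking a loaded stretch as baseline.

Before filtering or measuring anything, I'll join neighboring events if their gap is below 30 ms (two windows) and motor-bead force never regains the baseline of nearby long unbound stretches. Timing alone would swallow true rebindings.

The evidence comes from cardiac myosin, so I'll look for these interruptions in my own traces and confirm that load persists through every join.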